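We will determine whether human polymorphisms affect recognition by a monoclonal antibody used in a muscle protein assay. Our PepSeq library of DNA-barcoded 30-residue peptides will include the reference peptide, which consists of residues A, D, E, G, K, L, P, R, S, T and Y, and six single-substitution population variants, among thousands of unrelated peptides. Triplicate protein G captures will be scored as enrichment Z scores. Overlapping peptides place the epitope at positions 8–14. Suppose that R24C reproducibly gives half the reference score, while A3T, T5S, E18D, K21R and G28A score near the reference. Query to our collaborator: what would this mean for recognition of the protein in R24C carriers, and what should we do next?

Position 24 lies ten residues beyond the mapped epitope, so loss of a direct antibody contact is not the natural explanation. A distant residue could affect conformation or contribute a secondary contact, but the unchanged scores at positions 18, 21 and 28 give no support for an important downstream region. Those substitutions are mild, however, so an effect of losing the arginine's charge remains possible.

Random capture noise is a poor explanation for a reproducible difference. Unequal library abundance can influence Z scores, which are not proportional to affinity, so half the score cannot be read as half the binding. Neither point identifies anything chemically peculiar to this variant.

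The composition does. The reference contains no cysteine, and none of the other five substitutions introduces one. R24C is therefore the only member of the comparison carrying a thiol through synthesis, storage and capture. It can oxidize, form adducts or make disulfides with other cysteine-containing library members, potentially changing epitope accessibility or recovery of its barcode. Every replicate drawn from that library would share the fault, and the other variants cannot control for it. In the intact muscle protein, the same cysteine would have different neighbors and a different redox history.

The useful comparison must therefore separate gaining a thiol from losing an arginine. Serine removes the charge at similar size without the sulfur chemistry, while capping the cysteine tests that chemistry directly. Normal scores for both would implicate the thiol, whereas low scores for both would support a real sequence effect.

The result does not establish reduced recognition in carriers. A cysteine artifact of the peptide format is the more likely explanation, although unproven. Repeat the capture with R24S added alongside the reference and R24C, comparing untreated library with reduced and alkylated library, and remove those reagents before adding antibody.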